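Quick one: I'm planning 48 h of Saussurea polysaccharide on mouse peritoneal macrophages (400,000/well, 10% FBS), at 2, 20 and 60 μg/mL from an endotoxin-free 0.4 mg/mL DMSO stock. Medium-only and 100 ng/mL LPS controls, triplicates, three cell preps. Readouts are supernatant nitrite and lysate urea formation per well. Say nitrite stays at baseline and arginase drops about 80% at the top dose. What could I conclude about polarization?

Nitrite reports on iNOS activity and urea formation reports on arginase, but both are measured per well, so both depend on how many healthy macrophages are left. Dead or detached cells make no NO and contribute little enzyme to the lysate. That makes me ask whether the top dose could simply be killing them, and your stock concentration says it would.

Getting 60 μg/mL from 0.4 mg/mL is only a 6.7-fold dilution, which leaves 15% DMSO in the well. The 20 μg/mL wells get 5%, and the 2 μg/mL wells get 0.5%. Macrophages generally tolerate roughly 0.1–0.5%. Over 48 h, 5% will do substantial damage and 15% should kill most of them, serum or not. Neither of your controls contains DMSO, so neither would reveal this, and all three preps would reproduce it.

You could therefore conclude nothing about polarization. Baseline nitrite with an 80% loss of arginase is what solvent toxicity alone would give, so it wouldn't show suppression of an M2 state.

I'd dissolve the polysaccharide in endotoxin-free water, PBS or medium, which will probably suit it better anyway. If it needs DMSO, you'd want a 60 mg/mL stock to reach 0.1%, matched in every well. Measure viability in parallel, normalize arginase to lysate protein, and add an IL-4 control. If arginase still falls in healthy cells, follow up with markers such as CD206 and CD86.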